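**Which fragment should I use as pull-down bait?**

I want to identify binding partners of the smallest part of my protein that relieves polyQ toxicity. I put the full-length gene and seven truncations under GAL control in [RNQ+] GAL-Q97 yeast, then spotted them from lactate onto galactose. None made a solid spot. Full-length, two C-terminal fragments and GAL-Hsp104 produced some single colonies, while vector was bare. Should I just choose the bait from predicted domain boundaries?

Redo the mapping with cultures induced overnight in galactose, and choose your bait from that result. Your present plate could make active fragments look dead, because Q97 aggregates before a simultaneously induced protein can do much. The patchy Hsp104 control points to this problem.

Retransform every construct into the same stock so that strain age cannot masquerade as a domain effect. Split selective lactate cultures, and incubate one portion overnight at 30°C in selective 2% galactose medium. Normalize both portions and plate tenfold dilutions on selective galactose and glucose. Once induced Hsp104 fills its spots and induced vector still fails, take the shortest fragment that gives uniform rescue across transformants and retains Q97 expression.

Also tally the single colonies on the direct plates. If they keep appearing with those C-terminal fragments and not with vector, they support the assignment.

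Before interpreting binding partners, compare soluble and pelleted Rnq1. Progressive seed loss is a likely but lightly tested explanation for such rescue, so your fragment may act on the prion instead of on Q97.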